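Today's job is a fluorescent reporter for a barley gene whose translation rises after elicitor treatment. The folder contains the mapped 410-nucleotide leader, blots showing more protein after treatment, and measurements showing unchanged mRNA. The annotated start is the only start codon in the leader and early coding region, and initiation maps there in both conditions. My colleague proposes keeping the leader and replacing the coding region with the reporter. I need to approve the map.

I would worry about the junction if this leader switched between two nearby starts and the reporter began at the second. Ribosomes slipping past the first would then give resting signal, and I would combine a frameshift with a strong first context and about 15 spacer nucleotides. Here, though, initiation uses the same single start before and after treatment, so there is no decoy to tighten. I will approve the ordinary fusion, with the whole leader and native context intact, and compare fluorescence and reporter mRNA in mock-treated and elicited leaves.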